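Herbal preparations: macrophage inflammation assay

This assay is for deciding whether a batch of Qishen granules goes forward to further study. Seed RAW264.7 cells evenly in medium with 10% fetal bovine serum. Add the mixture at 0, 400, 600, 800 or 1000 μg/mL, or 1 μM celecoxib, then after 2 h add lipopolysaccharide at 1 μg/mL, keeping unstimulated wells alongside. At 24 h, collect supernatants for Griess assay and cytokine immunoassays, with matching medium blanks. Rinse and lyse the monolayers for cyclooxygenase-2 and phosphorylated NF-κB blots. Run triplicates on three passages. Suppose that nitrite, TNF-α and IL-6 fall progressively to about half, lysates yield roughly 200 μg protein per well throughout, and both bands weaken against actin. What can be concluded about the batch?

At up to 1 mg/mL, an herbal mixture could kill macrophages, and fewer cells would release less nitrite and cytokine. To explain these results, however, about half the cells would have to be lost at the top dose. Dead RAW264.7 cells largely detach or leak their contents, so rinsed monolayers would then yield markedly less protein. Instead, the yield stays near 200 μg per well. Cyclooxygenase-2 and phosphorylated NF-κB also fall relative to actin, which simple cell loss would not cause. Mild cellular stress remains possible, but killing on the required scale is unlikely.

Coloured constituents could also disturb the Griess reading. The matching medium blanks account for added absorbance, and any remaining chemical interference with nitrite detection would not explain parallel falls in two cytokines and two intracellular signals measured by different methods.

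The batch therefore shows concentration-dependent anti-inflammatory activity in lipopolysaccharide-stimulated RAW264.7 cells, roughly halving nitrite, TNF-α and IL-6 at the highest concentration without appreciable cell loss. The blots are consistent with reduced NF-κB signalling, although they do not identify the molecular target or establish efficacy in an animal. The batch should go forward to further study.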